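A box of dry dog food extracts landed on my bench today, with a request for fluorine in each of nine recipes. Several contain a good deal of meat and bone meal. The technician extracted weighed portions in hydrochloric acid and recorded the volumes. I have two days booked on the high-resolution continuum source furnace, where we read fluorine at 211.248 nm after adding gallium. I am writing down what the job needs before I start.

Bone means calcium and phosphate, so my biggest decision is the vaporization temperature. My instinct says to go hot and free all the fluoride, but GaF needs only 1200–1300 °C. By 1600 °C, otherwise harmless calcium can take away about a fifth of the recovery, probably as CaF, and phosphate's false signal grows considerably. An aqueous calibration would look fine throughout.

I will pretreat a zirconium-coated platform at 1100 °C with palladium–zirconium modifier (5 µg palladium) and 30 µg gallium. Once it cools, I will inject 6 µL of sample, another 30 µg gallium and 20 µg sodium acetate. Pyrolysis stays near 500 °C, since I would lose fluorine above 700 °C.

The first morning goes to scanning 1000–1600 °C with a standard and a bone-rich extract. I expect a sharp climb and a gentle fall, and I want to sit just beyond the top, around 1300 °C. The evidence for heavier calcium loads is thin, so I will test recovery with and without calcium and phosphate at my levels.

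In the spectra, I want the gallium line near 211.20 nm, which shows that gallium is in excess. Crowded background structure would suggest phosphate. If I subtract it by least squares, my phosphate reference must be free of fluorine.

I will dilute toward 0.1 mg/L, which helps with acid suppression too. The gallium blank, perhaps 0.03 mg/L, limits how far I can go, and repeated blanks will show carryover.

Each extract gets an equally diluted partner with 0.1 mg/L added, staying below about 0.4 mg/L. Using integrated absorbances, c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample), which I will scale by dilution, volume and mass. That corrects sensitivity only, so lingering phosphate structure calls for more dilution.

Finally, I will check identically extracted portions by fluoride electrode, expecting agreement only if the extracted fluorine is all fluoride.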